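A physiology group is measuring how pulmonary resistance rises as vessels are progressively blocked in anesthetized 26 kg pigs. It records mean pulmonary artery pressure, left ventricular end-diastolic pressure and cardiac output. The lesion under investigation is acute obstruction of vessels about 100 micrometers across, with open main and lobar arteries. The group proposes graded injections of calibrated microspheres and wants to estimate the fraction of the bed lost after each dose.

An embolus travels until it no longer fits. Small spheres therefore lodge peripherally, which is a drawback when the aim is severe, chronic proximal disease. That aim calls for long silk strands, which plug large arteries. Here the target is the small vessels themselves, so microspheres of matching diameter are right.

Pressure drop equals flow times resistance, giving

R = (mean pulmonary pressure − left ventricular end-diastolic pressure) / cardiac output.

With mmHg and L/min, R is in Wood units. Treat the bed as N similar parallel paths, each of resistance r. At baseline, R₀ = r/N. Blocking a fraction f leaves N(1 − f) paths, so R = R₀/(1 − f), and therefore

f = 1 − R₀/R.

Doubled resistance thus implies that about half the conductance is gone. Recruitment, distension and constriction make this only an approximation to the anatomical fraction.

Proceed with small, well-suspended aliquots under constant ventilation, measuring at each plateau. Stop if output or systemic pressure deteriorates, and confirm bead location histologically.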